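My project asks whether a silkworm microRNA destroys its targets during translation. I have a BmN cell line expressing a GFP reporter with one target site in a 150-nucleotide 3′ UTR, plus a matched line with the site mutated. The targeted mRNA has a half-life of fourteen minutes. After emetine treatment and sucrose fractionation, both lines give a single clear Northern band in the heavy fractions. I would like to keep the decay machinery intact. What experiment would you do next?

Keep both lines, and stop transcription briefly before you arrest the ribosomes. At present, fresh reporter mRNA arrives as fast as old copies disappear, so a single dominant band is expected even if decay happens on polysomes.

Treat with 5 µg/mL actinomycin D for fourteen minutes. That is one half-life, long enough to shift the balance toward partly degraded molecules at a cost of about half the intact RNA. Without washing, add 100 µg/mL emetine for ten minutes. Prepare a cleared hypotonic lysate with 0.2% Triton X-100 and separate it on 15–40% sucrose.

Hybridize with probes for each end of GFP in turn. Shorter polysomal RNAs that lack the 5′ end, and are much scarcer in the mutant line, would support your idea. Five minutes of 2 µg/mL harringtonine in place of emetine should move translated RNA up the gradient.

The interval is only a starting estimate for silkworm cells. Run seven-minute and emetine-only samples alongside, and pick the highest fragment share with readable bands and an undisturbed absorbance profile.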